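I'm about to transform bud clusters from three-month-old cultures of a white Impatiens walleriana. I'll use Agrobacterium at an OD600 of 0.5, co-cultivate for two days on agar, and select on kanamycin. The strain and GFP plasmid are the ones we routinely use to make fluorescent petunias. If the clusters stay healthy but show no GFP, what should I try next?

Most people would suspect the strain or plasmid, but your petunias show that both work.

I would look at the timing, which was settled on other material. Anything that responds late seems unable to respond if its opportunity closes early. In certain mutant mice, an implantation signal fails on the normal day and succeeds a day later, because the uterus is slow to become ready.

Your opportunity closes when you end co-culture, so you could write off a transformable cultivar or start wounding it needlessly. Unlike the mice, though, the clusters need longer exposure, and the reason is unknown.

Impatiens bud clusters give essentially nothing after two days, and transform well only after six or seven. Try six days at 24°C in darkness, ideally from the outset. Leave out the agar, and set ten clusters in a 100 mm dish on filter paper with only about 40 µL of inoculation medium. This keeps the bacteria in check for up to ten days. Watch for drying, then transfer to 50 mg/L kanamycin with 250 mg/L carbenicillin.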